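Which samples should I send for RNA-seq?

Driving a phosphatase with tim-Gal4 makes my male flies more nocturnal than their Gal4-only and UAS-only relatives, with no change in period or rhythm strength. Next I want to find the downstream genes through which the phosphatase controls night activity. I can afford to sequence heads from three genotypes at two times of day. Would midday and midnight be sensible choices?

Best answer: Before choosing times, establish that the behavior depends on which protein you express. tim-Gal4 can produce this combination of shifted activity and intact rhythms even with unrelated proteins. Your two controls cannot detect that, since neither carries the burden of a driven protein. You could spend the budget chasing a phosphatase pathway that does not explain the behavior.

First cross the driver to UAS-lacZ, UAS-luciferase, your phosphatase and its catalytic mutant, all matched in background and copy number. Monitor them together with every outcrossed parent, using around 32 flies each, through five light-dark days and at least four in darkness. For each regime, examine each fly's mean day and night activity and divide day minus night by their sum.

Use ANOVA with Tukey's test, and proceed if the phosphatase consistently differs from both unrelated proteins and its parents, with no explanation among the UAS-only lines. Invoking dephosphorylation also needs a difference from the mutant at similar protein levels. I would then sequence a driven unrelated protein as one comparator.

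If lacZ and luciferase give the same shift, you have no evidence yet of a phosphatase-specific behavior for sequencing to explain.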